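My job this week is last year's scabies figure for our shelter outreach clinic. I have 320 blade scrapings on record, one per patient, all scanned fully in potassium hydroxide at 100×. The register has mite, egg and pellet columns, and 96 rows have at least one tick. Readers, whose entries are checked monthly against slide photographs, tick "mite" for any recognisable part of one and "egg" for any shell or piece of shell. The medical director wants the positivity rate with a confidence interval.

With a three-column register, I first want to know what earned a tick. Blades slice mites and hatching leaves broken shells, so some slides hold nothing intact. When readers write those pieces off as debris, the register understates positivity. Our readers tick for parts and shell pieces, and the monthly checks cover how they score. Such slides are already among the 96, so the usual calculation is right.

First, I'll do the routine tidying. I'll confirm that each row falls within the year, has a completed reading and appears only once.

Second, I'll count each slide once if any column is ticked. Adding the column totals would count a slide with both mites and eggs twice. Provided the tidying changes nothing, my numerator is 96 and my denominator is 320.

Third, I'll divide. Positivity is 96/320, which is 30%.

Fourth, I'll work out the interval. Each patient contributes one slide, and there are plenty of both positives and negatives, so I'll use the normal approximation, treating patients as independent. The standard error is the square root of 0.30 × 0.70/320, or about 0.026. Multiplying by 1.96 gives a margin of about five percentage points, so the 95% interval runs from roughly 25% to 35%.

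Fifth, I'll describe the preparation, magnification and scoring rule in the methods, so that anyone comparing clinics knows what we called positive. I have no reason to request a rereading or adjust the count upward.

Finally, I'll write to the director: "Microscopy was positive for scabies in 96 of 320 patients sampled (30%, 95% confidence interval about 25% to 35%)." I'll include the standard reminder that a negative scraping does not exclude scabies, since the blade can miss the infested skin.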